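Current measured on a small particle in conductive AFM does not prove that it conducts

In conductive AFM of particles on a conductive substrate, insulators and conductors are not reliably distinguishable on some setups until the tip is about 20 nm above the substrate. This happens with insulating vaterite and conducting gold nanoparticles on gold, even after drying. It is tempting to argue that tunnelling reaches only a nanometre or two, so current at 10 nm must come from the particle. That reasoning risks reporting an insulator as a conductor.

A possible cause is electrical leakage between tip and substrate. Alternatively, part of the pressed tip might touch the substrate while the recorded height still suggests a gap.

Results differ between labs, and the limit can be far lower: some setups pass little or no current through material only 2–6 nm thick. Why they differ is unclear, so check your own, whatever your material.

Record current–voltage sweeps on a known insulator about as tall as your sample, using the same tip, force and substrate, and confirm on bare substrate before and after that the tip conducts. If the insulator stays at the noise, this artefact is unlikely at that height, even well below 20 nm. If it passes current, find your cutoff height.

A workable way is to measure insulating and conducting reference particles under those same conditions, covering your sample's heights and extending above them. For every sweep, record the height of the contacting tip above the substrate, rather than the particle's diameter. Plot the slope near zero bias against that height for the sample and both references, with bare-substrate sweeps to mark the highest measurable conductance. The cutoff is the height above which the insulator stays at the noise while the conductor stays high. Above it, the comparison tells you qualitatively whether your sample conducts.

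If your particles fall below the cutoff, you can measure thicker, continuous pieces of the same material. Conduction there supports, but does not prove, conduction in single particles. Use topography to tell such pieces from loose piles, which can pass no current even when continuous pieces conduct, probably because of poor contact between particles.

Attribute current to your particles only at heights where your insulating reference stays at the noise. Without references, treat anything below about 20 nm as inconclusive as a precaution, and do not assume that greater heights are safe. If all your points lie in the unreliable range, report that the current establishes neither conduction nor insulation.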